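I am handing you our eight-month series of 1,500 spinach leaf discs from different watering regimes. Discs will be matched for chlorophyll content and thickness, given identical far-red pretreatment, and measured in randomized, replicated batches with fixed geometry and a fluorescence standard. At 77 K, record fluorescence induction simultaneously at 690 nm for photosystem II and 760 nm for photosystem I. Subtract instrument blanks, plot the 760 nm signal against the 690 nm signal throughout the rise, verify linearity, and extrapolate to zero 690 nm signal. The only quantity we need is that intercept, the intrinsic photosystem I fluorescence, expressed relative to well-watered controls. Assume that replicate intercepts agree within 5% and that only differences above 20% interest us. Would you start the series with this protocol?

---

Let's see what could move that intercept by 20% with photosystem I unchanged. At 77 K, the rise comes from photosystem II centres closing. The 760 nm signal should contain a constant photosystem I term plus a term that follows photosystem II, and the extrapolation removes the latter.

My first worry is that photosystem II itself emits at 760 nm, which looks just like energy spilling over to photosystem I. But that emission scales with the 690 nm signal, so it changes the slope and vanishes at zero. It would spoil an estimate of spillover, which we do not need. Likewise, stronger reabsorption at 690 nm, to a first approximation, rescales the horizontal axis and leaves the intercept where it was.

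Could watering change how much light reaches photosystem I, or how much we collect? Matching chlorophyll and thickness limits the optical differences, and the common far-red pretreatment should put the mobile antenna in a comparable state. Drift over eight months could also imitate a treatment effect, but randomized batches, fixed geometry and the standard deal with that.

The harder case is constant leaf fluorescence at 690 nm, because it would slide the line sideways without bending it. Neither linearity nor 5% repeatability would reveal that, and instrument blanks would not remove it. Here I rely on knowing the spectra: photosystem I emits very little at 690 nm when this cold, so it is an unlikely source. Detached antenna in badly damaged leaves could contribute, which remains a small risk. However, its contribution multiplied by the slope would have to differ between regimes by about a fifth of the strong photosystem I signal. Nothing stated suggests such damage in these chlorophyll-matched discs, and a small offset common to all regimes would barely alter the ratios.

So the clearest contamination falls in a slope we will not use, and the rest is either controlled or probably well below our threshold. I am reasonably confident in this relative measurement, and I would start the series with the protocol as it stands.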